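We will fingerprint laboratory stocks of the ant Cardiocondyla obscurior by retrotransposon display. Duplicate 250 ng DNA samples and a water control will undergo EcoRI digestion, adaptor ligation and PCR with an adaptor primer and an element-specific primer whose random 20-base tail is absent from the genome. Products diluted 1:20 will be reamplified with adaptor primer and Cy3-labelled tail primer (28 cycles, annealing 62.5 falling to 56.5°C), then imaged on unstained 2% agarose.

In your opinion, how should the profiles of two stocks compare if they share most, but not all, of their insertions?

I'll start with amounts. For a genome of roughly 200 Mb, 250 ng is about a million copies, so insertions shouldn't drop out by chance. EcoRI cuts roughly every 3 to 4 kb, so only insertions within about 1 to 2 kb of a site will amplify and resolve well. That subset is the same for shared insertions in both stocks, barring restriction site variation. Adaptor-only fragments are far more numerous, but they carry no label and stay invisible.

Could the Cy3 primer make bands by mispriming? Its sequence is absent from the genome, and after dilution, genuine tailed products should outnumber any imperfect genomic site by many orders of magnitude. Mispriming would need to overcome that head start at fairly stringent temperatures, which I find unlikely.

The second PCR will probably plateau, so I wouldn't read brightness as copy number. A very abundant family could also crowd a lane that resolves only a few dozen bands, hiding some differences.

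I expect largely matching profiles, with most bands at the same positions and a few present in only one stock. Those differences should appear in both duplicates, with the water lane blank apart from free primer or primer dimer. The differing bands will represent only some of the differing insertions.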